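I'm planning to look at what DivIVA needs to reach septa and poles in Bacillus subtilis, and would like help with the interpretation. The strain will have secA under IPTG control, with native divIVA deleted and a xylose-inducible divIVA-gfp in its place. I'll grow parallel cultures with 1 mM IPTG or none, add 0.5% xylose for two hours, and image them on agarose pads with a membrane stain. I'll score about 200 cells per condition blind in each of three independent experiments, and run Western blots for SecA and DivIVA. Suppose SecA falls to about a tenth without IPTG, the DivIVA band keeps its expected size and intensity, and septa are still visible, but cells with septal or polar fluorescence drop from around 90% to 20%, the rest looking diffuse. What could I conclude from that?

The blot shows that the fusion is still made and intact, so the diffuse signal is not explained by degradation or released GFP. Septa remain visible and the cells still have poles, so the sites DivIVA normally occupies have not simply vanished. A fall from 90% to 20%, scored blind in three experiments, is also far beyond counting noise.

Could GFP itself create the dependence? The tag would have to introduce a need for SecA that native DivIVA lacks. Yet it sits at the C terminus, away from the N-terminal membrane-binding region, adds no export signal, and is present in both cultures. The same fusion, with no native DivIVA to carry it along, localises correctly in 90% of control cells. That makes a tag artefact an unlikely explanation.

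You can conclude that DivIVA needs normal SecA levels to accumulate efficiently at septa and poles, and that depletion affects its localisation without reducing its abundance. The requirement could be direct or could act through something SecA exports or inserts into the membrane.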